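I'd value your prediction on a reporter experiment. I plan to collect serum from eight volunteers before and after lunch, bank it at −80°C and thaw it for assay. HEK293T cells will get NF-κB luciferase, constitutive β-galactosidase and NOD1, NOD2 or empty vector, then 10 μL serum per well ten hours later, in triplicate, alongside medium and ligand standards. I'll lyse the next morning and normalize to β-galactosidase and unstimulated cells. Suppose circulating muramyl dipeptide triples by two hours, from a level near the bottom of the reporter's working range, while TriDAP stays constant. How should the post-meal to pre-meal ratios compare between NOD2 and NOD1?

My first thought is whether the ligands will survive banking, since a signal near the bottom of the range has little room to fall. But muramyl dipeptide and TriDAP are small, soluble molecules with no folded structure for freezing to disrupt, and serum enzymes are essentially inactive at −80°C. To hide a threefold rise, a single thaw would have to destroy much of the ligand, which is implausible. Any small proportional loss would also affect both samples from each volunteer, so storage shouldn't change the comparison.

Next comes specificity. NOD2 detects muramyl dipeptide, whereas NOD1 detects DAP-containing fragments such as TriDAP. Taking your starting level as what the cells see in the well, tripling it moves NOD2 further into its responsive range, with little risk of saturation. NOD1 sees the same amount of ligand before and after lunch.

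I wouldn't expect the luciferase signal to triple exactly, because both readings include basal NF-κB activity from the transfected receptor, and the dose response needn't be linear. Your standards will let you relate signal to concentration, β-galactosidase will correct for transfection differences, and the empty vector will show any general effect of post-meal serum on NF-κB.

So I expect the NOD2 post-meal to pre-meal ratio to be above one, probably short of three, while the NOD1 ratio stays close to one.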